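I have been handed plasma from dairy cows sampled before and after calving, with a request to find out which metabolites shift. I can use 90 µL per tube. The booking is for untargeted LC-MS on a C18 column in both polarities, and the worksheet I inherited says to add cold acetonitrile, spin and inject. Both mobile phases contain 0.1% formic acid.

The first acid these samples meet is in the mobile phase, after the protein has been discarded. Plasma albumin carries hydrophobic metabolites, and some may go down with it. That explanation is unproven, but acidifying first can strengthen both polarities and tighten replicates, chiefly in positive mode. Acid added to the extract won't do that.

I need a full 1% formic acid by volume in the plasma, since lower doses fall short. With 10% aqueous stock, that means 90 / (10 − 1) = 10 µL. I'll vortex for 30 seconds, give every tube the same short wait on ice, and mix in 400 µL of cold acetonitrile. After 30 minutes of chilling, I'll spin at 16,000 × g for 15 minutes at 4 °C and take the supernatant. Blanks and pools get the same handling.

I can't assume the gain holds in cattle, so I'll first extract five pool aliquots each way. If intensities rise, coefficients of variation fall and our key compounds survive, every cow's sample gets the acid.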